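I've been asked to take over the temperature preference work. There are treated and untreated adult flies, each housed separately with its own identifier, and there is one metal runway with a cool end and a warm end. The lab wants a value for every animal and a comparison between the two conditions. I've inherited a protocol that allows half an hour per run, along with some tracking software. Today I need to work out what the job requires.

That half hour is the convention for groups, and my flies go in alone. A single fly settles in roughly three minutes, so I should get about the same value then as I would by waiting ten or twenty. Nobody is asking about movement, so I can skip tracking.

Trial length decides my whole schedule. Half-hour runs would give me three or four flies in two hours. If I carried on all day, the later ones would read warmer simply because preference rises while the lights are on. Three minutes plus one or two for handling gives me 24–30 in those same two hours.

I'll stabilize the 18–30°C gradient, add a fly, leave it for three minutes, read the temperature once where it sits, retrieve it and recheck the gradient. I'll alternate conditions within the same mid-afternoon window daily.

Support for this timing is still thin, so first I'll compare 3, 10 and 20 minutes with about a dozen flies each. I'll include treated flies, since sluggish ones could need longer.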